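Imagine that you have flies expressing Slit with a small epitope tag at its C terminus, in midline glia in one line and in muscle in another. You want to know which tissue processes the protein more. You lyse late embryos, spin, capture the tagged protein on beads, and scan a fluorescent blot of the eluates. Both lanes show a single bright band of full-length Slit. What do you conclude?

You can conclude that intact Slit reached your beads. They cannot capture anything you threw away with the pellet, so those lanes cannot tell you how much either tissue cleaved.

Even native Slit behaves inconsistently between laboratories, and we do not know why. Its C-terminal piece may be obvious around 80 kDa with no collagenase, or barely detectable until collagenase brings it out around 40 kDa. You have to test your own lines.

So begin with the input. Look at both positions, allowing for the tag, and then use an N-terminal antibody. A 150 kDa product tells you cleavage happened, although it could come from endogenous Slit.

If the tagged piece is still missing, go looking before you blame degradation. Heat the insoluble material in SDS. Gently dissociate fresh embryos and keep the medium. Give half the washed cells collagenase and half buffer, spin, and blot every fraction. A band unique to digestion fits retention in the matrix, as long as collagenase does not produce it from soluble full-length protein.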